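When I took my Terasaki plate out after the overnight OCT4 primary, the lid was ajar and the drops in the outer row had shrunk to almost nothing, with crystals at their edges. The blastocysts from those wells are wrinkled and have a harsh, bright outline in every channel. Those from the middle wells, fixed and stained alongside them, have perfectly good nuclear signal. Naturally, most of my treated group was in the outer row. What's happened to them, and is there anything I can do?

The outer drops evaporated, and those blastocysts partly or completely dried. The crystals are buffer salts, the wrinkling is dehydration, and the outline is most likely antibody and blocking protein dried onto the surface. Your middle wells show that the staining itself worked.

The damage is largely permanent, but a rescue is cheap if the embryos are precious:

- Rehydrate and wash them in about 500 µl of PBS with 0.1% Tween-20 and 1% BSA, changing it several times and leaving them overnight at 4°C in the dark. Use a wide pipette, as they will be fragile and sticky.
- If the zona is still on and carries the outline, try brief acid Tyrode's on one embryo, although it works poorly after fixation.
- Counterstain with DAPI and take confocal sections through the inner cell mass. If the nuclei look intact but OCT4 is faint, reblock and restain once. If they are distorted or lost in the glare, stop there.

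You may recover cell counts or see that OCT4 is present, but I wouldn't compare intensities or trust a negative. Drying is confounded with treatment, so any difference could come from either. Exclude the affected wells in both groups, treat any undamaged treated embryos as preliminary, and repeat the comparison. Spare fixed embryos from the same experiment would be the quickest route.

For the repeat, use 10 to 15 µl per inner well and fill the outer wells with PBS. Seat the lid, seal it with Parafilm, and keep the plate level at 4°C in a closed box lined with wet tissue. Alternate treated and control wells so that another accident can't take out a whole group, and check the drops before moving on to the secondary. If they still shrink, cover them with mineral oil or use 50 to 100 µl in a sealed round-bottomed 96-well plate. When numbers allow, hold back a few fixed embryos from each group until you have seen the images.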